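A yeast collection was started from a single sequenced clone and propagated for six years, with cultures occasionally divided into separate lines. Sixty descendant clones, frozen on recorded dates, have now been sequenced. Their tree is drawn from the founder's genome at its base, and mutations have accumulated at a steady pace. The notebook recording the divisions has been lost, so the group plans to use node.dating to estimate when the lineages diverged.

A hasty dating can assign branches impossible durations if it starts from the wrong root. Whether that threatens these cultures follows from how the counts arise.

Under a strict clock with rate μ, a branch lasting d carries l ~ Poisson(μd) substitutions. Summing along the path to a tip sampled at time t gives an expected distance of μ(t − t₀), where t₀ is the root date. This line motivates choosing the root with the best regression fit. But paths share branches, so their errors are correlated, and the best line can belong to the wrong root. An unknown root should therefore be estimated together with the dates, using the branch log-likelihood

log L = Σ [l log(μd) − μd] + constant.

Here the sequenced founder is the root, so no search occurs and regression has nothing to misplace. Only the rate and internal dates remain, with each d equal to the child's date minus the parent's. That is the problem node.dating solves. Keep the founder root, supply mutation counts and freezing dates, and run it as planned, with the usual checks of fit.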